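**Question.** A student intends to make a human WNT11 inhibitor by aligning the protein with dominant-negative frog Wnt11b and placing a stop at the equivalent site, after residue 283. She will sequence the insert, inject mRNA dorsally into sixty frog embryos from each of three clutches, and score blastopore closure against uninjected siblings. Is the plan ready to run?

**Model answer.** The plan rests on a single fragment whose length is inferred from a homolog. Sequence similarity identifies corresponding sites, but does not guarantee that proteins severed there will persist or function alike. Here the 283-residue product reaches only low levels, probably owing to instability, so she might wrongly decide that human WNT11 makes a poor inhibitor.

She should revise it. The best dominant-negative endpoint can differ between orthologs even when the ending is native and includes the conserved cysteine. Human WNT11 gains potency when cut 12 residues sooner, whereas frog Wnt11b loses it.

She should test 271, 283 and nearby stops at equal doses, with full-length and frog inhibitor controls, and measure abundance on a normalised blot using a shared epitope. Because both excess and inhibited signalling disrupt gastrulation, she should also stain for pitx2c, selecting a plentiful fragment that gives absent rather than bilateral expression.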